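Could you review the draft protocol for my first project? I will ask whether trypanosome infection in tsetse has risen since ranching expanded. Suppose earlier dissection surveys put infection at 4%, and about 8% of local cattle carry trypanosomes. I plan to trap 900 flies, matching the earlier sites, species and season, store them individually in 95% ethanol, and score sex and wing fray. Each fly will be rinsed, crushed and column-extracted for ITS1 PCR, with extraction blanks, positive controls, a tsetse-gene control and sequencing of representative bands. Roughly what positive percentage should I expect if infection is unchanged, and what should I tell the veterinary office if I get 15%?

Matching sites, species and season removes the main sampling differences, while sex and wing fray allow for population structure. Ethanol preserves DNA well, the blanks and controls cover contamination and failed amplification, and rinsing reduces surface material.

Crushing the whole fly, however, puts its gut contents into the extract. A fly that recently fed on an infected animal can contain trypanosome DNA for days without ever becoming infected, and most ingested trypanosomes do fail to establish. Sequencing cannot separate these cases, because the DNA really is trypanosomal. The earlier dissections counted only parasites visible in the organs examined.

Suppose infection remains at 4%. If, as a guess, between half and all of the other flies retain DNA from one cattle meal, and 8% of those meals were infected, another 4 to 8 percentage points appear, giving roughly 8 to 12%. Traps favour hungry flies, which could lower this. Residues of several meals, infected wildlife and light infections missed by microscopy could raise it to 15% or beyond. Ranching could also change the figure simply by changing what flies eat.

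A result of 15% would be 135 of 900 flies, with a 95% interval of about 13 to 17% before allowing for clustering by trap. Sampling error is therefore small beside the uncertainty in the baseline. Nor can the comparison be repaired afterwards, since ethanol kills the motile parasites that dissection relies on.

Unchanged infection could thus plausibly give around 10% by PCR, with wide uncertainty, and the draft carries a serious risk of reporting a false rise. The flies should be dissected fresh, using the earlier surveys' organs and criteria, before material is preserved for PCR. If only the 15% PCR result is available, the veterinary office should be told that 15% of flies contained trypanosome DNA, and that this does not establish an increase over the earlier 4% infection rate.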